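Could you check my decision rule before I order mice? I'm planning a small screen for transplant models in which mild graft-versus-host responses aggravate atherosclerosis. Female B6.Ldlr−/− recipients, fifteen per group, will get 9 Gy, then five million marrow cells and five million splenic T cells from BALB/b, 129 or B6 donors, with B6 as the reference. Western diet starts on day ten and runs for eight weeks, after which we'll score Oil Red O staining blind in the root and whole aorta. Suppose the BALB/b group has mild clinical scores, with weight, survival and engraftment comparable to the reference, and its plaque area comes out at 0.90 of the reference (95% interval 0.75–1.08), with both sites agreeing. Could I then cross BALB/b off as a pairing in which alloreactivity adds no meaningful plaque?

The interval tops out at an 8% increase, so imprecision isn't my objection, unless an effect that small matters. Blind scoring and agreement between sites make a measurement quirk unlikely. Wasting could suppress plaque, and deaths or graft failure could hide an effect, but comparable weight, survival and engraftment argue against those. BALB/b shares H-2b with B6 and differs at minor antigens, so mild disease is plausible.

What does the reference subtract, though? A syngeneic graft is a good control for ordinary graft-versus-host endpoints, since donor strain alone produces little of that pathology. Plaque is different, because it develops without alloreactivity and is built largely from marrow-derived cells. After 9 Gy and engraftment, one group will make its lesions with BALB/b macrophages and lymphocytes, and the other with B6 cells. The BALB background is relatively resistant to atherosclerosis and differs from B6 in macrophage and T helper responses. Matching the MHC doesn't remove those differences, though labs have had mixed results on how far donor background shifts plaque.

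So I'd be changing alloreactivity and the plaque-forming cells together. If, purely for illustration, BALB/b marrow alone gave 0.60 of the reference, then 0.90 would represent a 50% increase. If it gave 0.90, there would be no increase. I don't know which is nearer the truth, and nothing in these groups tells me. The 129 arm can't help, since it brings its own background.

I'm confident, then, that I couldn't cross BALB/b off on that result, although masking is only a risk. I could say just that this graft produces no meaningful excess over a B6 graft. Before ordering, I'd redesign the screen so that each donor strain supplies T cell depleted marrow with and without added splenic T cells, with the B6 pair showing what T cell transfer does by itself. I'd drop BALB/b only if the interval for its T cell effect, relative to that in B6, excluded a meaningful increase.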